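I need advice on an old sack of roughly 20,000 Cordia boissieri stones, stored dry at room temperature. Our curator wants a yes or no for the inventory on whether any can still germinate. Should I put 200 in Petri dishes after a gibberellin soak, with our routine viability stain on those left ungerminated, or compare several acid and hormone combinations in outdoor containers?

Using up a collection is what most people would fear, but yours can easily spare either sample.

The dish option does rely on a single artificial environment, and treatments that happen to suit such an environment get overrated. In this species, gibberellin alone can beat a combination of acid, gibberellin and auxin in dishes, then lose badly in watered soil, perhaps as the hormone leaches away. That causes trouble when someone uses dishes to select a nursery treatment or predict emergence.

Your curator is asking only whether any seed can germinate. A root emerging in a dish proves that, whichever treatment would win outdoors, and your routine stain helps distinguish dormant from dead if none appears. A reversed ranking could not turn that yes into a no. Use the dishes, where germination typically takes about ten days against a month for outdoor emergence, and enter the answer in the inventory.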